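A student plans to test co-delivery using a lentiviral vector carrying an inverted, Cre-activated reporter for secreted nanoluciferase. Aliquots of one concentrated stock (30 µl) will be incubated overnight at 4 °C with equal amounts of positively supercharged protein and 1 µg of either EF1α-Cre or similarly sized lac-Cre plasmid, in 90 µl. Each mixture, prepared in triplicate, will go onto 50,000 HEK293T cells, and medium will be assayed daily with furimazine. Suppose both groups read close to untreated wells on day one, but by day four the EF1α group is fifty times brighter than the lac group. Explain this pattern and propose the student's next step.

The pattern indicates that some cells received both a functional lentiviral reporter and the Cre plasmid. The student should next repeat the experiment with and without supercharged protein, adding a virus-only group, to test whether plasmid delivery depends on the protein.

Day one is dark because several steps must finish first. The vector must be reverse transcribed, the plasmid must reach the nucleus and express Cre, and Cre must flip the reporter before nanoluciferase can be made and secreted. These steps take a few days to build a strong signal. EF1α drives abundant Cre expression in HEK293T cells, whereas the bacterial lac promoter drives very little.

Could reporter leakiness or luciferase carried over in the concentrated stock explain the light? Both groups received the same stock, so these would contribute equally, and carried-over enzyme would already be visible on day one. Neither explains a late fiftyfold difference. Matching plasmid size and mass also makes unequal effects on transduction unlikely, so the increase reflects Cre-dependent activation in cells that received both components.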